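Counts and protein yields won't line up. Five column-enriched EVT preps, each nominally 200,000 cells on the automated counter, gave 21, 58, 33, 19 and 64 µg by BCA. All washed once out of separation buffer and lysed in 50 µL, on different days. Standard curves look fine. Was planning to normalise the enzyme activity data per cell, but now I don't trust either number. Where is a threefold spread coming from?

My best bet is BSA carryover, assuming your separation buffer contains the usual 0.5%. That is 5 µg/µL, so your whole spread equals about 9 µL of buffer, and the standards would still look perfect. One small wash over a loosely drained pellet can leave that much.

If your wash was large and protein-free, suspect cell loss instead, since 200,000 cells are easily aspirated. Next comes counting, because automated counters mistake debris, red cells and syncytial fragments for cells. These fragments can follow EVTs through HLA-G selection from first-trimester villi, each carrying several cells' worth of protein and DNA.

To tell these apart, run equal volumes of the five lysates on a Coomassie gel. A 66 kDa band that tracks yield means albumin. If whole lanes differ, measure DNA by PicoGreen in uncleared lysate. DNA that tracks protein points to cell number or fragments, while constant DNA suggests uneven extraction.

Next time, count nucleated cells with acridine orange and propidium iodide, checking the images for large multinucleated bodies. Wash three times in 1 mL of protein-free PBS in low-bind tubes (400 g, five minutes), and recount before the last spin. Keep lysis time fixed and assay everything together, including a cell-free tube taken through the washes.

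For the existing data, normalise activity to DNA, provided the nuclei weren't spun out. Otherwise, use total lane stain excluding the albumin band.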